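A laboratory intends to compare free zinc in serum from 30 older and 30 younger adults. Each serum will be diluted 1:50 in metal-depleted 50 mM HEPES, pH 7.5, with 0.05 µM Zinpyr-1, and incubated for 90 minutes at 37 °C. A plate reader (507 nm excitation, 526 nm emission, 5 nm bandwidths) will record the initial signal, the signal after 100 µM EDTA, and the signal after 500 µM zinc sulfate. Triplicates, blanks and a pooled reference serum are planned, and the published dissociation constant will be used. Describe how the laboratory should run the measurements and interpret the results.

Each reading is calibrated against the minimum and maximum from the same well, so I need to ask what that fails to cancel. Serum proteins could shift the probe's peaks, and 5 nm bands would register that as a change in brightness. But the free and bound probe are each measured in that same serum at the same wavelengths, so their altered brightness is already built into the endpoints. A shift would have to destroy much of the dynamic range, or change between additions, to matter. A few nanometres on bands tens of nanometres wide won't do that, and a scan of the reference pool in all three states would confirm it.

The published dissociation constant doesn't cancel in the same way, since protein binding may change the probe's apparent affinity. That mostly rescales everyone's values together. Older adults may have roughly 5 to 10% less albumin, which could matter for a similarly small group difference, so I'd measure albumin and total zinc too. Lower albumin also raises free zinc for real.

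Dilution worries me less. Albumin remains around 12 µM and buffers free zinc, while 50 nM probe takes only a modest share of the roughly 250 nM total.

I'd run the assay as planned. I'd collect fasting morning samples in trace-element tubes, exclude haemolysed sera, and put both age groups and the reference pool on every plate. I'd keep gain and temperature fixed, add small volumes, and let each endpoint plateau. The zinc addition exceeds the EDTA by 400 µM, enough to saturate the probe. Free zinc is then Kd × (F − Fmin)/(Fmax − F), using 0.7 nM and no 50-fold dilution correction. I'd expect mostly subnanomolar values and treat the age comparison as valid, while reporting the absolute concentrations as estimates specific to this assay.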